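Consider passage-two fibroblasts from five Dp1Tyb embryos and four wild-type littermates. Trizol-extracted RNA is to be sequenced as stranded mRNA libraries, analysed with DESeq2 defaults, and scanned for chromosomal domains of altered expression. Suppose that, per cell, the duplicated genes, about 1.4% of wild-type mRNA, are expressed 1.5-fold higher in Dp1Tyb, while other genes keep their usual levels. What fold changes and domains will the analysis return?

Sequencing measures each gene's share of the library, so the first question is whether normalisation distorts the per-cell changes. A widespread increase in mRNA could be hidden, and if it favoured weakly expressed genes, their clustering could create apparent up and down domains. That requires a large part of the transcriptome to shift, however, and your premise excludes it. Total mRNA rises by only 1.4% × 0.5, or 0.7%. Even scaling by total counts would give 1.49 for duplicated genes and 0.993 for the rest. DESeq2's median-of-ratios method anchors on the unchanged majority and removes most of that small bias.

The scan could also find structure with no genotype effect at all. Neighbouring genes often vary together between cultures, so a comparison of five with four can yield runs of small, same-sign changes. Shuffling gene order would overstate their significance, whereas permuting genotype labels preserves that correlation. Such runs should be weak beside a contiguous block raised by 50%.

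Expect fold changes near 1.5 (log2 about 0.58) for expressed duplicated genes, with more scatter at low counts, and values centred on 1.0 elsewhere. The analysis should return one real upregulated domain, the duplicated Lipi–Zbtb21 segment of chromosome 16, possibly broken up by silent genes. Normalisation will create no compensating downregulated domains, and any runs elsewhere should be no more prominent than those found with permuted labels.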